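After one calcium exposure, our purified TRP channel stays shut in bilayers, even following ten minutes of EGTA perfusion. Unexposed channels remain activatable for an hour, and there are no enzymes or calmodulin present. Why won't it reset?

Most likely, calcium has driven the channel into a very stable desensitized state, possibly with the ion trapped inside. EGTA only captures calcium that has already dissociated, and leaves around 1 nM free. In order of likelihood:

- Calcium is trapped or keeps rebinding, since a state that calcium stabilizes binds it more tightly. Wash for 30 to 60 minutes in 10 mM CDTA without magnesium to reach low picomolar calcium. This can partly restore human TRPM2 but is unproven for other TRPs. Omit agonist at first, as it may stabilize desensitization, then try agonist or voltage pulses to encourage reopening.
- A supporting lipid was lost upon desensitization. Add 25 to 50 µM diC8-PIP2 to the cytoplasmic side, unless it inhibits your subtype.
- The pore has collapsed irreversibly. Washing won't help, so use fresh channels with shorter calcium pulses.

First, chelate both chambers and check the pH, since EGTA weakens sharply below 7. Then try PIP2, the quickest test, followed by the long wash alongside an unexposed control. If bilayers break too soon, expose and wash proteoliposomes before fusion.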